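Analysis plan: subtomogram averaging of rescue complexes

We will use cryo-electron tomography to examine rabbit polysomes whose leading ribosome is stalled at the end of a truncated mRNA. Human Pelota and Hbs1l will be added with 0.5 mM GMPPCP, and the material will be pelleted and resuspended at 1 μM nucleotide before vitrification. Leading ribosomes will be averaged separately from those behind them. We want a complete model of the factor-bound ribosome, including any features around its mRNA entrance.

Leftover density is conventionally assigned from the final buffer and homologous structures, but both could mislead here. The buffer suggests that GMPPCP should occupy only Hbs1l. Yet there are anecdotal indications that rabbit rescue complexes prepared this way can show GMPPCP-like density at the latch, and imaging by tomography does not change the preparation. Homology suggests the yeast Hbs1 N-terminal domain, but that contact is absent from maps of the mammalian complex, where the Hbs1l N-terminal extension is not visible.

We will therefore work in this order.

1. We will model Pelota's β3′-β4′ loop, which enters the channel, and then inspect what remains between h18, h34 and uS3.
2. We will tabulate every reagent at its highest concentration during preparation. GMPPCP will be entered as 0.5 mM. This step matters most, because it determines which candidates get considered.
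3. If vacant-channel maps made with and without GMPPCP are available, we will compare them at matched resolution. They must contain the same bound factors, since missing density could otherwise be missing protein. The trailing ribosomes cannot serve as this control.
4. We will fit GMPPCP to compact density before trying a flexible domain, provided the resolution allows a meaningful fit. A co-purified nucleotide could fit equally well, so the comparison is what would tie the density to our reagent. Density shaped like a protein fold or connected to a modeled chain will be built by homology.
5. We will omit or substitute GMPPCP only after these checks, and only if a conclusion depends on the answer. This requires a new dataset with the factors still bound, and omission could lose the trapped Hbs1l complex.

If GMPPCP fits, we will report a probable reconstitution artifact, state the assembly concentration and propose no mechanism. We will retain that assignment if the density weakens or vanishes in comparable maps lacking the reagent. If the fit is poor or the density persists, we will test other candidates or leave the site unmodeled.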